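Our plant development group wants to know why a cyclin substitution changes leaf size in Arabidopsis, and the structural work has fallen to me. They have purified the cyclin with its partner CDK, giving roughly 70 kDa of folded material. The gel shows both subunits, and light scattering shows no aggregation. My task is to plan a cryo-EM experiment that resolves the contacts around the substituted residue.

Ordinarily I would freeze in buffer alone and chase thin ice, but that does not ensure varied views. Related kinase–cyclin pairs can settle overwhelmingly in one orientation despite behaving perfectly in solution. The contacts I need would then blur in one direction, and tilting later would buy partial coverage through effectively thicker ice.

My first session will therefore include two tubes of complex at 0.4 mg/mL, kept on ice. One gets 200 µM of the short, lysine-rich cryo-EM additive, a 21-residue peptide resembling the start of cyclin B1. The other gets none. I will not improvise a plant-derived substitute, since similar composition guarantees nothing.

After freezing both on holey gold, I will take at least 500 movies apiece through classification and 3D refinement. Comparing angular spread and resolution by direction will tell me whether this sparsely tested approach transfers to a plant complex. Only a broadly sampled, streak-free reconstruction earns a full run. I must also rule out bound additive before calling any unexpected density a new contact.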